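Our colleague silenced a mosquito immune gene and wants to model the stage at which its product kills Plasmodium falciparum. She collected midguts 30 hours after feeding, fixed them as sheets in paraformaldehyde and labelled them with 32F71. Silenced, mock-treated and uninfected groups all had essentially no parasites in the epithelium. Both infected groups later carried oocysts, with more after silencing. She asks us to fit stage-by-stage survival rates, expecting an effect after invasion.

A quick fit would place the gene's effect after invasion using zeros that probably reflect failed staining. Those later oocysts came from ookinetes that crossed the gut. Paraformaldehyde apparently stops 32F71 recognising ookinetes, which an uninfected control cannot expose. Treat the early counts as missing. Confirm the suspected cause by staining one infected batch both fixed and unfixed. Then repeat the measurement, locating invaders in Giemsa-stained serial sections at 28–32 hours and counting early oocysts with 32F71 on intact, unfixed guts at 56–62 hours. Fit survival rates only after that.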